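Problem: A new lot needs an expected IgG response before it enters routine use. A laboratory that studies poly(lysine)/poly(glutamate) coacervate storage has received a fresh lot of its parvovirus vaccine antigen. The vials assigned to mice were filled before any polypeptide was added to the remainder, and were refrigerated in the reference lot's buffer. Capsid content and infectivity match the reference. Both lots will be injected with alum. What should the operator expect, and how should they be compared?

Expect similar IgG responses and run an ordinary lot comparison.

Lower IgG is a concern when virus has been recovered from poly(lysine)/poly(glutamate) coacervates and mixed with alum. Residual polymer may then cover epitopes or compete for the adjuvant, and release salt and sugar may also interfere. These vials were filled before polypeptide addition and share the reference buffer. They contain neither polymer nor release solution, so there is no reason to predict that deficit or to add controls for it.

Proceed in the usual way.

1. Set the lowest acceptable titer ratio, new lot over reference, before dosing. Choose group sizes from that margin and the laboratory's usual variation in log titers.
2. Prepare both lots at the same capsid dose, using the same alum batch, alum amount, mixing time and injection volume. Dose by capsid content, because noninfectious particles also contribute antigen.
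3. Assign mice randomly and immunize the groups concurrently by the same route and schedule. Collect preimmune sera for background, and take the final samples on the same day.
4. Test coded sera in serial dilutions against native antigen. Spread both groups across the plates and include a common positive serum on each.
5. Subtract the reference group's mean log titer from that of the new lot. Back-transform the difference and its confidence limits to obtain the geometric mean titer ratio and its interval.
6. Accept the lot if the lower limit exceeds the chosen margin. An interval that straddles the margin is inconclusive.

If the lot does not pass, review the usual causes, including dilution errors, poorly resuspended or accidentally frozen alum, antigen aggregation, and plate variation. What was later done to the rest of the lot has no bearing on these vials. Equally, a pass applies only to the free antigen that was tested.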